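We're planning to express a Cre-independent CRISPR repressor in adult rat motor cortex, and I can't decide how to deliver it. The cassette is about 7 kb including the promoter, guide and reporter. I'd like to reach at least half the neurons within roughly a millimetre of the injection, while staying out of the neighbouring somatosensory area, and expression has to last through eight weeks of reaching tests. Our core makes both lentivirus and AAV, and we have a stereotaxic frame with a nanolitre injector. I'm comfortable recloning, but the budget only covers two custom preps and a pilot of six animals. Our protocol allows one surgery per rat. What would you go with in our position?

I'd go with a single VSV-G lentivirus, injected at several sites in one surgery. It takes your 7 kb cassette intact, expresses for well over eight weeks and stays local, which protects somatosensory cortex. Coverage is the main risk, because large inserts lower the titre and spread is often only about half a millimetre.

Use a neuronal promoter such as synapsin and ask for around 10^9 transducing units per mL. Start with three or four tracks about 0.7 mm apart, placing 500 nL at each of two depths, roughly 1.5 and 0.8 mm. Inject at 100 nL per minute, wait five minutes before withdrawing, and stay about a millimetre from the somatosensory border.

Validate the guide in cultured rat neurons, then order just one prep. Inject three rats and, at three to four weeks, measure the fraction of NeuN-positive cells labelled, the spread and target repression. If those look good, take the other three to eight weeks and spend the second prep on a non-targeting control.

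If coverage falls short, tighten the spacing in the remaining rats. If too few neurons within each patch are labelled, try including bovine testicular hyaluronidase at 4 U per 2 µL, protocol permitting. It loosens the matrix around neurons and can raise the fraction transduced without widening spread. High doses are toxic, and digesting perineuronal nets may alter motor learning, so treat controls identically and check reaching with and without it.

If coverage is far off, use the second prep for a compact dSaCas9-KRAB AAV, which needs new guides and a small tag in place of the reporter. Split-intein dual AAV can also cover more tissue, but consumes both preps and is harder to confine.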